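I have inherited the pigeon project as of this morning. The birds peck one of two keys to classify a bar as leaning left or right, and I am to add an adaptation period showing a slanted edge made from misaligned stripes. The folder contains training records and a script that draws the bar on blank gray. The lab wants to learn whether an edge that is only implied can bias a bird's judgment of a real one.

These data arise from two whole displays seen in succession, and the aftereffect depends partly on how alike their backgrounds are. Going from stripes to blank gray could therefore bury transfer, even with average luminance equal. I will draw the bar over the same stripes, realigned so that no edge remains. Gray and short perpendicular lines, at that same luminance, become my mismatched comparisons. On each background I need the angle giving 50% right pecks, adapted minus unadapted. I cannot assume that sparse human evidence extends to pigeons, so I will compare those shifts bird by bird.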